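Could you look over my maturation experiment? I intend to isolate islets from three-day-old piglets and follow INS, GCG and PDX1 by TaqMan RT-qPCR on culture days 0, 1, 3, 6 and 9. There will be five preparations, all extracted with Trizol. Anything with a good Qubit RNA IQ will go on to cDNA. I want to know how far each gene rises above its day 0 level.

Your baseline is the weak point. Assume the day 0 and day 1 RNA is degraded until you have shown otherwise. Expect RNA integrity numbers (RIN) of about 2 to 3, with a lot of scatter on day 1. IQ can pass RNA in that state. The evidence on amplification is thin, but such samples come up late or fail, which could manufacture the rise you hope to see.

Put every extract on a Bioanalyzer before reverse transcription. Then amplify a reference gene from equal amounts of RNA spanning good to bad, graph raw Ct against RIN, and reject samples in the range where Ct drifts upward. The days you compare need integrity that is both adequate and alike.

TaqMan assays do not spare you this problem. If the earliest days are indispensable, try short amplicons, but call those results exploratory. Even intact early extracts include RNA from acinar cells.

If days 0 and 1 fail, calculate your fold changes from day 3, when acinar cells are barely visible.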